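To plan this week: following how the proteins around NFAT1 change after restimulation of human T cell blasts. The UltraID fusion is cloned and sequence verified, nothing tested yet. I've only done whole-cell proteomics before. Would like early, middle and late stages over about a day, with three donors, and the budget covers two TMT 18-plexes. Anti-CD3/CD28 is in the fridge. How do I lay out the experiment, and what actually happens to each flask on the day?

I'll plan 2-hour windows with 500 µM biotin, because UltraID's usual 50 µM for 10 minutes can give no detectable labeling in blasts, possibly because their carboxylases compete for biotin.

I'll compare NFAT1-UltraID with expression-matched GFP-UltraID, a closer control than free enzyme, at 0, 2, 6 and 24 hours, giving 24 samples. This week goes to making virus and starting a pilot to check expression, biotinylation, viability, CD69 and stimulation-dependent nuclear entry. The minimum dose and time are uncertain, so I'll blot 0, 50 and 500 µM at 2 hours, with 16 hours as a positive control.

Plex one holds two donors and two pooled references. Plex two holds the third donor, the same references, six unstimulated 24-hour samples (both constructs, all donors), one untransduced control and one NFAT1-UltraID sample without added biotin.

1. Beforehand, I transduce a day after activation, expand for about ten days, sort, and rest overnight without stimulus or IL-2.
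2. I allow one flask per sample, initially 20 million cells, adjusted after the pilot.
3. I transfer cells into flasks precoated with 5 µg/mL anti-CD3, adding 2 µg/mL soluble anti-CD28. Unstimulated cells, including time zero, get uncoated flasks.
4. Each flask receives 500 µM biotin from a neutralized aqueous stock for only its final 2 hours, keeping labeling windows equal.
5. I chill, dislodge attached cells, wash four times in cold PBS and freeze pellets.
6. Later, I capture from equal protein inputs on streptavidin, digest and TMT-label in TEAB.

Unlike whole-cell samples, these shouldn't have their peptide amounts equalized, since controls should yield less. I'll save input to separate recruitment from abundance changes.

RPMI contains biotin, but I'll keep it because deprivation can stress T cells. Nuclear UltraID can later test whether hits merely reflect relocation.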